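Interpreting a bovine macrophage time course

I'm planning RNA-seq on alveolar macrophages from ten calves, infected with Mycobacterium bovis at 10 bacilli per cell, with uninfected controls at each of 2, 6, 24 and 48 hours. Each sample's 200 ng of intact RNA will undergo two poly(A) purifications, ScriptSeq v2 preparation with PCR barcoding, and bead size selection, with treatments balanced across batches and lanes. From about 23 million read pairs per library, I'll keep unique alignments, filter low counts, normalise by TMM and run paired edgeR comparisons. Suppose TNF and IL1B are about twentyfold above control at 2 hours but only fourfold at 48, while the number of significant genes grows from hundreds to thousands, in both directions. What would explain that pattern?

Two poly(A) selections from 200 ng leave only a few nanograms of mRNA at most, so could amplification bias distort the fold-changes? Length and GC biases affect a given transcript similarly in infected and control libraries, so they largely cancel, and treatments are balanced across batches. Low input mainly adds noise to scarce transcripts, which you filter. TMM copes well with changes in both directions, and a fivefold scaling error is implausible here.

The pattern reflects an early inflammatory burst followed by broad reprogramming. Within 2 hours, receptors such as TLR2 recognise the bacilli and activate NF-κB and MAP kinases, strongly inducing a small set of primary response genes, including TNF and IL1B. Feedback through IκBα, A20 and IL-10, together with rapid mRNA decay, then damps that response, while persisting bacilli keep it above control.

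Meanwhile, secreted cytokines, interferons and newly made transcription factors drive secondary waves affecting metabolism, lysosomal function, antigen presentation and cell survival. By 48 hours, thousands of genes have therefore moved up or down, although the first responders have passed their peak.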